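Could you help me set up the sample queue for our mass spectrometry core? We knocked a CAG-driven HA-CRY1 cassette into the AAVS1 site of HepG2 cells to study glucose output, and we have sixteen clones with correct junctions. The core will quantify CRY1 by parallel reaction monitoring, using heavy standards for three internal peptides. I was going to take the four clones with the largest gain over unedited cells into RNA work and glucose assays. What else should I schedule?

Each peptide signal will come from two sources, your cassette and the native gene, and the first suppresses the second. CRY1 also represses the PER genes, whose products protect it from degradation. An active clone could therefore read below unedited cells despite having over ten times the transcript. Precise quantification won't fix that, so don't let the peptide totals decide who advances.

1. Run an HA blot on all sixteen, and pass anything with full-length protein, including barely visible bands.
2. Grow those clones alongside unedited and, ideally, empty-cassette cells in the same format.
3. Measure DBP against a nonglycolytic reference such as TBP. Take ΔCt = Ct(DBP) − Ct(TBP), subtract the unedited ΔCt to get ΔΔCt, and report 2^(−ΔΔCt).
4. Ask the core to add PER1, PER2 and BMAL1. Expect the PERs to decline and BMAL1 to rise.
5. Choose four clones with that pattern and reproducible DBP repression beyond control variation, without consulting glucose output.

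There is little evidence on how common or large the CRY1 decrease is. Record the totals across your independent clones, and accept either direction.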